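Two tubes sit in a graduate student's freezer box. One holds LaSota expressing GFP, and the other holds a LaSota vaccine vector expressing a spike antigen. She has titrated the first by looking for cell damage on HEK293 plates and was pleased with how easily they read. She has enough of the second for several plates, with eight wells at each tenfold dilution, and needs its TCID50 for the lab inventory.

Put the vaccine on adherent Vero cells in serum-free VP-SFM before counting anything.

**1. Why should she leave a cell line that worked?**

It worked for a different construct. A spike vector may round only occasional HEK293 cells, and every infected well she misses cuts her estimate by about a quarter. Vero tends to form recognizable aggregates, whereas DF-1 may reveal no infection.

**2. How does she get the number?**

She plates 15,000 cells per well with glutamine and, next day, replaces the medium with 100 µL of each dilution containing 1 µg/mL TPCK-trypsin. After 4 and 7 days at 37°C, she counts wells with aggregates or torn monolayers, comparing against mocks with trypsin. If 10^−x is the last dilution positive throughout, she sums the positive fractions from it onward, including its own, to get S. Her titer is 10^(x + S + 0.5) TCID50/mL.

**3. Is Vero certain to be best?**

No, the evidence is modest, and medium also matters. She should compare cell and medium combinations on triplicate plates using the spike vector.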